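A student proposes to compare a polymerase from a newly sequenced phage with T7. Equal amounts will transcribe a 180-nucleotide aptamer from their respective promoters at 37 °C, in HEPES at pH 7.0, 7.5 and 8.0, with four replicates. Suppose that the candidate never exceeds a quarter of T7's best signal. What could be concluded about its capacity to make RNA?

Although three conditions are offered, all cluster around the habits of the reference enzyme. When competitors have different working ranges, such a test measures partly how near each is to its own optimum, and the distant one is undervalued. DNA sensors illustrate this: a strand may bind its target silently at one temperature but signal at another, probably because its unbound shape differs.

Here the narrow pH window stands where the single temperature did. The student could conclude that the candidate gives less signal between pH 7.0 and 8.0. Calling it an intrinsically poor polymerase would risk losing a useful enzyme.

Polymerases found by genome mining can have a sharp optimum near pH 6.5. Their output in standard T7 conditions can be two- to sixfold too low, with most of the recovery occurring below 7.0. This is known for very few enzymes, so the candidate must be tested. The student should add 40 mM MES at pH 6.5 to the initial screen, and 6.0 if possible. Because acidity also affects the reporter, all samples should be read in one neutral dye buffer. Best should then be compared with best, and the ranking confirmed by purified RNA mass and a denaturing gel.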